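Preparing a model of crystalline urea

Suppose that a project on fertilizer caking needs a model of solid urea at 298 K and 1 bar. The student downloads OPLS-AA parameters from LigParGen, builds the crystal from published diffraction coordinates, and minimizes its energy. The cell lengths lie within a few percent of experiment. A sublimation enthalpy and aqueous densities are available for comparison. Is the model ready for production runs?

It must first stay crystalline at temperature. LigParGen calculates charges for each molecule, while tabulated OPLS-AA assigns them by atom type, so they are effectively different force fields. Expect LigParGen urea to become a dense amorphous solid within nanoseconds. Its much stronger charges are the likely, though unproven, cause. Minimization misses this because it only finds a nearby local minimum.

1. Compare the two charge sets, and prepare tabulated OPLS-AA as a control.
2. Run each in a periodic 5 × 5 × 5 supercell for at least 10 ns at constant temperature and pressure, scaling the axes independently.
3. Inspect the packing. Disordered molecules that neither translate nor rotate indicate collapse. An intact lattice that is 10–20% too dense can still be acceptable.
4. Only for an ordered crystal of N molecules, calculate E(crystal)/N − E(isolated molecule) from mean potential energies. Even amorphous urea can match the sublimation enthalpy in magnitude.

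Adopt a model that retains the experimental packing and also gives reasonable solution densities, structure and diffusion. Tabulated OPLS-AA and GAFF-D3 are good candidates.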